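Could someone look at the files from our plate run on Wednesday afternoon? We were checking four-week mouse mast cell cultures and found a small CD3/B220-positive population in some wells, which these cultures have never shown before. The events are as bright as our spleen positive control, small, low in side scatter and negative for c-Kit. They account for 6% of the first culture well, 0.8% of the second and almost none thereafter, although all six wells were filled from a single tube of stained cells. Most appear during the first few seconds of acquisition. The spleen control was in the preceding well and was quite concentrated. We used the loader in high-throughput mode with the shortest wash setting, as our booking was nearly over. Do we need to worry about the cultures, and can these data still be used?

Your cultures are almost certainly fine. From your description, this is carryover from the spleen control. The events look like lymphocytes, arrive early in acquisition and fall away with each successive well. Most tellingly, all six wells came from one tube, so a real population would be equally frequent in all of them. A concentrated sample followed by the shortest wash is the usual way to get this.

The data are usable. Base your purity figure on wells three to six, after checking that CD3/B220 against time shows no early burst in them. As these are technical replicates, dropping the first two costs you very little. If you need those wells, gate out the opening seconds, apply the same time gate to all six, and check that they then agree. Don't rely only on a c-Kit or scatter gate to remove the lymphocytes when reporting purity, since that would also hide real contaminants. Keep the original files and record the exclusion and the reason for it.

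It's also worth checking any other wells on that plate that followed a concentrated or brightly stained sample, particularly if you were measuring rare events.

Next time, run the cultures first and the spleen last, diluted to about one or two million cells per ml. Use a longer wash, and put one or two buffer wells between different sample types. Record those blanks, as they give you a direct measure of carryover. If time is short, cut replicate wells before cutting washes.

You don't need to repeat the run, but if you want confirmation, stain a fresh aliquot and acquire it in a tube after a clean water run. Only if the population appeared there, spread evenly through the acquisition, would I look at the cultures or at cross-contamination during staining. If buffer wells still contain many cells after a full wash, ask the facility to clean the probe and check the loader's wash station.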